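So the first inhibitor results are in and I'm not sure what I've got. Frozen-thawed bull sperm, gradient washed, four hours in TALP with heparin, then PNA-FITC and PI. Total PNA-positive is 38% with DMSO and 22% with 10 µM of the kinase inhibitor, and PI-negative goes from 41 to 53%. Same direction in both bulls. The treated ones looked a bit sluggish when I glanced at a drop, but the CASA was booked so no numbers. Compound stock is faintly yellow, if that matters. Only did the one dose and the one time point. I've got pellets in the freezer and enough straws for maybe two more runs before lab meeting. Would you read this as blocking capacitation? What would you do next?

Not yet. Total PNA includes dead sperm with damaged acrosomes, and your 16-point fall comes with 12 points fewer dead cells. That could be better survival, but I'd first rule out agglutination. Motile bull sperm stick head to head in heparin and get gated out. A compound that slows them may release live cells into the gate, producing both your changes. The sluggishness could mean reduced metabolism or a direct effect on motility.

Reanalyse your files for a higher fraction of events in the singlet gate with inhibitor, and for PNA-positive cells within the PI-negative gate. Even a difference in the latter shows at most less spontaneous acrosome loss.

I'd spend the first run on an induced response. Incubate without heparin, with heparin plus DMSO, and with heparin plus 1, 3 or 10 µM inhibitor. Sample at zero and four hours, then challenge with or without lysophosphatidylcholine, 100 µg/ml for 15 minutes with BSA present. Include a tube given inhibitor only just before challenge, to separate an effect on capacitation from one on exocytosis. Book the CASA, and run unstained sperm with compound, since yellow compounds can fluoresce, although that would tend to raise your FITC signal.

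If DMSO samples show clumps and viability well below motility, use a fixable viability dye, fix, then disperse with 1% Triton X-100 followed by Accumax before adding FITC-PSA. Intact acrosomes are then the bright ones. Validate this for bull against motility and microscopy.

Use the second run to repeat the informative conditions, ideally adding a third bull. A smaller induced response in live cells, with motility preserved and no effect of late addition, would support a capacitation block.

Meanwhile, blot the pellets for phosphotyrosine and phospho-PKA substrates, with tubulin for loading. For lab meeting, you can fairly report lower PNA and PI staining among gated sperm in two bulls, with agglutination still to be excluded.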